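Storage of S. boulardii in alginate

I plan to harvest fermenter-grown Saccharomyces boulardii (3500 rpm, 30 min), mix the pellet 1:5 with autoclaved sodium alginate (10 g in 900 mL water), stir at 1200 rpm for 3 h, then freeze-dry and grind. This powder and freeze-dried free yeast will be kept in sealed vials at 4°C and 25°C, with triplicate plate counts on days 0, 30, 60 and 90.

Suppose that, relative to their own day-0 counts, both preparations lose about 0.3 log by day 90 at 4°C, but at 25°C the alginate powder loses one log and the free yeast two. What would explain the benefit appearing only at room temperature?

Let's put the losses on the board as rates. At 25°C, free yeast lose two logs in 90 days and alginate yeast lose one, so the formulation halves the average death rate. If it also halved the rate at 4°C, we would see 0.3 against 0.15 log. That gap is about the size of ordinary plate-count uncertainty, roughly 0.1 to 0.2 log, so similar cold results do not show that protection switches off.

Could counting create the warm benefit? Alginate adds mass, and grinding or incomplete dispersion can lower colony recovery, but any constant factor cancels against each powder's own day-0 count. Clumps cancel less well, since a clump gives a colony until its last cell dies. However, we have added no calcium to crosslink this alginate, so it should dissolve in the diluent. With full rehydration, a tenfold artefact is unlikely.

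We should also ask what differs besides the polymer. Only the alginate cells are described as being stirred for three hours and ground, and the powders may finish with different water activities. Day-0 normalisation removes initial killing but not differences in how the survivors age. Moisture in particular could change a death rate twofold, so it could account for part of the benefit. That would still be a real advantage of this preparation, and measuring water activity alongside a control stirred in water and ground would tell us how much belongs to alginate itself.

The likeliest explanation is that refrigeration already slows membrane oxidation and protein damage so much that there is little loss to prevent within 90 days. At 25°C those reactions run faster, and the dry alginate matrix, by restricting molecular movement and buffering exposure to moisture and oxygen, has a measurable effect. We would report about 10% survival against 1% at room temperature, and about 50% for both in the cold, where longer storage might reveal a benefit.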